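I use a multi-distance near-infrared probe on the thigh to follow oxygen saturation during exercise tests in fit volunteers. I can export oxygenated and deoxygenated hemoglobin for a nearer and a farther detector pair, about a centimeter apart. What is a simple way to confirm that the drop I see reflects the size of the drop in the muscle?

Most people would check that the pairs agree, but millimeters of fat can blunt both similarly, even in lean volunteers. The calculation cancels thin absorbers like pigment, while fat remains in the sampled volume.

Measure everyone's fat thickness under the probe. For each pair, regress the fall from light exercise to exhaustion on thickness. A negative slope supports dilution unless sex or fitness explains it, while a flat slope in a small or uniformly lean group is inconclusive. Also compare total hemoglobin, since a higher value at the farther pair suggests layering despite matching saturations.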